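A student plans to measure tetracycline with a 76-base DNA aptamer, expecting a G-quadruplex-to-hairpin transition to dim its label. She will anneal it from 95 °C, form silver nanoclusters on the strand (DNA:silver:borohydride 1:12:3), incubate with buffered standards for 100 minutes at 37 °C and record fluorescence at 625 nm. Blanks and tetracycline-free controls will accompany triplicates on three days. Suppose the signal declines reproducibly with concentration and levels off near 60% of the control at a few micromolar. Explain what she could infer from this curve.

It helps to follow the silver first. It binds the annealed strand's bases, and borohydride reduces some of it into emitting clusters, while the rest remains as bound ions or dark particles. With twelve silvers per strand, you could reasonably worry that it distorts or locks the aptamer. But locking would have to affect nearly all the emitting strands to defeat the sensor, and a sensor disabled that way would give a flat curve. A reproducible 40% decline shows that a substantial population responds. The remaining 60% could come from unresponsive strands or from a bound state that is simply dimmer.

Now follow the tetracycline. During 100 minutes at 37 °C, a little may epimerise, but the standards share that treatment, and the drug-free controls account for cluster ageing. Drug left free in solution could absorb light, yet a few micromolar gives an absorbance of only roughly 0.05 per centimetre at its near-ultraviolet peak, and essentially none at the usual excitation wavelengths for red clusters or at 625 nm. That is far too little to explain the loss, and it would not level off there.

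The drug that reaches the probe could occupy the aptamer's binding site and refold it, quench the cluster from that site without refolding, or interact with the silver directly. Each could give saturable dimming, so intensity alone cannot choose among them. This limits the mechanistic claim without undermining the calibration.

She can infer that the labelled aptamer gives a reproducible, saturable response to tetracycline in buffer, usable for measurement below the plateau and consistent with her proposed binding mechanism. The midpoint is an apparent response constant, which may depend on probe concentration. To claim the quadruplex-to-hairpin transition itself she would need structural evidence such as circular dichroism, and to claim aptamer-specific recognition she would need a non-binding mutant that still forms fluorescent clusters.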